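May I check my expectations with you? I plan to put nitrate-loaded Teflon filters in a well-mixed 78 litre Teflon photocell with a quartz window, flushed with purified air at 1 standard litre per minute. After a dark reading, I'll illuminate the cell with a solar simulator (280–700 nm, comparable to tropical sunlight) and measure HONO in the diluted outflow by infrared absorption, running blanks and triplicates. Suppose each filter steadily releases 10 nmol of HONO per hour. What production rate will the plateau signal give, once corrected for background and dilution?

Let's ask what each part does to HONO once it leaves the filter. The Teflon walls can take some up, but clean Teflon should be a minor sink. The air carries it out slowly, since 78 litres at 1 litre per minute gives a residence time of 78 minutes.

Throughout that wait, our lamp also destroys HONO, which absorbs at about 300 to 400 nm. Tropical sunlight gives a photolysis rate of roughly 0.1 per minute, against our flushing rate of 0.013 per minute. To keep the loss below 10%, we would need the light averaged over the cell to be about seventy times weaker.

The fraction escaping is flushing divided by total removal, or 0.013/(0.013 + 0.1), about 11%. Blanks and dilution corrections cannot restore the rest, and the signal will still reach a convincing plateau.

With the cell fully lit, we should therefore expect roughly 1 nmol per hour instead of 10. That is only about 0.4 ppb before further dilution, so detection may be difficult. A narrow beam would lose less, though lighting just a tenth of the volume still costs over 40%. We should pass a known HONO flow through the cell with the lamp on and off to measure recovery, or use a much smaller cell.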